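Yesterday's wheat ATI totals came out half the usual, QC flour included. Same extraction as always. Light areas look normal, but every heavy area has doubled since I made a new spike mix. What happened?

Your new spike mix is almost certainly twice as concentrated as the old one. Doubling the heavy signal halves every light/heavy ratio, and normal light areas point away from the extraction or instrument.

The likely causes, in order, are these:

- A shared dilution step went wrong, since all peptides moved together. Check the final volume, pipette settings and any missed 1:1 dilution, then remake the mix.
- The stocks were stronger. Check whether new vials held more peptide or were reconstituted in less solvent, and adjust the dilution.
- The old mix was weak, through a preparation error or storage losses. Losses usually vary between peptides and push the QC upwards over time, so check its history.

To confirm, prepare an independent mix from the stocks, then spike it, yesterday's mix and any old mix into aliquots of one QC digest. If fresh matches old, yesterday's dilution was wrong. If fresh matches yesterday's, look at the stock certificates and the old recipe, with amino acid analysis as the tiebreaker.

You probably needn't re-extract. Once the error is confirmed, recalculate with the true spike concentration, provided the heavy signals are in the linear range, and document the correction. In future, compare each new mix with the old before use and freeze single-use aliquots in low-bind tubes.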